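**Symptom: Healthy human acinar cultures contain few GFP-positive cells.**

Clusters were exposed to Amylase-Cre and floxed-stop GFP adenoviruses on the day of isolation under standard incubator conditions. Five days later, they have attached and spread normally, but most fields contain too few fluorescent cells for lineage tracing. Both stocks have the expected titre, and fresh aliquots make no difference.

**Likely cause:** The cells began losing their acinar character before they could make enough Cre. Amylase transcription collapses at 37°C, so prolonging a warm incubation offers little.

**Remedy:** Expose the next preparation overnight at 4°C, where adenoviral transduction remains possible and the cells stay acinar. Use cold, serum-free Advanced RPMI with antibiotics and a multiplicity of infection of 100 for each vector. The exposure must be long as well as cold. Next morning, wash and add about 10 mL of medium with 5% fetal bovine serum per 100 µL of settled cells. Score after five days at 37°C, when a quarter or slightly more may be green.

**If it persists:** Run a constitutive GFP adenovirus. A weak signal suggests poor delivery, while a strong one points towards promoter silencing. Support for the remedy is modest, so compare both temperatures within one donor, especially for suspension cultures.

**Cautions:** If labelling is delayed, refrigerate the cells in serum-containing medium, but expect necrosis beyond ten days. Do not use this remedy with lentivirus.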